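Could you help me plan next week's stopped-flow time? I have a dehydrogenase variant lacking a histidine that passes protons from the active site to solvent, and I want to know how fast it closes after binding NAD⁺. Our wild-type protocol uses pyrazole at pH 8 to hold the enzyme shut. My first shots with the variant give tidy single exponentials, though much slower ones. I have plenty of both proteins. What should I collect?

Most people would raise pyrazole until the rate levels off and call that closure. But bound pyrazole must still deprotonate and form an adduct. Concentration cannot accelerate those first-order events, and your substitution may have made them the bottleneck.

Spend most of your time comparing traps. Add trifluoroethanol, which deprotonates without forming an adduct, and caprate, which is already ionized. Shoot about 2 µM sites against NAD⁺ plus each trap, varying both ligands. Excite at 295 nm and collect at 320–340 nm. Repeat with wild type.

Extract the limiting rate for each combination. If closure precedes trap binding, its constants must be the same throughout, so a large loss with pyrazole alone implicates pyrazole chemistry. Check by following proton release with 10 µM phenol red at 559 nm in nearly unbuffered solution under nitrogen.

Finally, fit the fastest trap's traces globally by numerical integration, with a fluorescence factor for each enzyme species. Present the closing and reopening constants as model-dependent, since even that trap may partly limit the rate.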